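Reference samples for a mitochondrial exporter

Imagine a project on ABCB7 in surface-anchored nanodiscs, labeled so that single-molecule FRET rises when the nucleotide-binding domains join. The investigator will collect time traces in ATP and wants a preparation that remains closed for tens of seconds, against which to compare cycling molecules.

Most people would first mutate the catalytic glutamate to glutamine, or add vanadate. However, the mutation does not prolong closure in every transporter, and vanadate leaves ABCB7 in nanodiscs mostly open by cryo-EM. Even a closed structure says nothing about duration. Image the mutant and vanadate-treated wild type alongside untrapped wild type, with ligands present, over several untrapped closed lifetimes. Compare closed occupancy and bleaching-corrected dwell times. Select a preparation only if it is predominantly closed, clearly outlasts the untrapped protein, and persists for the required interval.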